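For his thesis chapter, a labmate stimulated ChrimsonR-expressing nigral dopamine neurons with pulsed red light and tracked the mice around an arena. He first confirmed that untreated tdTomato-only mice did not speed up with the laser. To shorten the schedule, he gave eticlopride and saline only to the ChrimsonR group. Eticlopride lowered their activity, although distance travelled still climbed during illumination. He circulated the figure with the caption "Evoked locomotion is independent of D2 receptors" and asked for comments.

The caption depends on the sessions he skipped. Mice that ignore a laser when untreated may move in response to it once a drug has suppressed their activity. A fully blocked opsin effect could therefore produce his figure.

He should run both groups under eticlopride and saline, counterbalanced with a washout, with matching light power, prior exposure and off, on, off timing. Each session gives a change in distance per minute, light-on minus baseline. Percentages would exaggerate changes from the low drugged baseline.

He should first compare that change between treatments in the tdTomato mice. Then, for each treatment, he should subtract their mean change from the ChrimsonR mean and attach a confidence interval. Only a reliably positive difference under eticlopride shows that an effect survives. Comparing it with the saline difference tests attenuation. If both groups climb and the interval is wide, dependence is unresolved.

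How widely this artefact occurs is unknown, so his own controls must settle its size. For now, the caption should read, "Locomotion rose under eticlopride, but a nonspecific response to light cannot be excluded."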